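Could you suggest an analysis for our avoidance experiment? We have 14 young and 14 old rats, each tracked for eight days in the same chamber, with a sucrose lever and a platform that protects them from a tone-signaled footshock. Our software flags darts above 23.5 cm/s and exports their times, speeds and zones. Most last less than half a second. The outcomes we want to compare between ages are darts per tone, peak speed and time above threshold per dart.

You can analyze the darts within their detected boundaries.

Such short events would need more care if you were using their zones to infer routes. A threshold can leave out the beginning and end of a run, so route questions call for roughly a second of track on either side. Your three outcomes concern only how often darts occur and what the fast portion is like, and the detected bouts contain that information.

1. Check a sample against video to exclude tracking jumps.
2. Merge fragments of one movement, for example those under 0.8 s apart, using the same rule at both ages.
3. Count darts for every tone, including tones with none. Calculate each dart's peak speed and time above threshold.
4. Fit a multilevel model for each outcome, with age × day and a rat-specific intercept and day slope. Use a count distribution for darts per tone.
5. Report the estimated age differences with uncertainty intervals, along with your threshold and merging rule.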